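When does a faint signal mean that little protein is there? Vaccine researchers meet this question when staining cells for the HIV envelope protein. A sugar chain beside the receptor-binding site can keep antibodies off it, so an abundant protein barely registers. Antibodies aimed elsewhere on the molecule reveal it.

Cell biologists meet it on immunoblots. After oxidant treatment, the band for a protein's unpaired form can vanish, as though it had all joined complexes. Yet chemical reduction after separation can reveal most of it at the original size. A reversible modification probably concealed the antibody's site.

In each case, the assay counts accessible sites, which may be far fewer than the molecules. Consider a worked case.

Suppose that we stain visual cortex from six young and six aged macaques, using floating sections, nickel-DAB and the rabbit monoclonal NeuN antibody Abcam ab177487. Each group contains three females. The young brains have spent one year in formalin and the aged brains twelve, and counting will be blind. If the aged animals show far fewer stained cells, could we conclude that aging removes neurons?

This count also rests on a single site in samples with different chemical histories. NeuN corresponds to the envelope protein, and formalin crosslinks, probably, to the sugar or oxidative modification. Any concealment would be greater in the aged brains and would imitate cell death. Reduction won't undo formalin crosslinks, so the useful precedent is changing antibodies.

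The conclusion must therefore wait. In human cortex, ab177487 works after one year of fixation but can fail from five, while the mouse monoclonal ab104224 can work after twenty. Demonstrated performance, rather than clonality, is the guide. Laboratories disagree, and in macaques this is only a suspicion.

To test it, stain adjacent sections from both groups with each antibody after 20 minutes of hot citrate retrieval, starting ab104224 at 1:5,000. If the missing neurons appear, the deficit was in detection. Use Nissl staining only to confirm that neurons are present, since it can fade along with NeuN and Iba1, while GFAP can strengthen. Then compare young and aged brains fixed for similar periods.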